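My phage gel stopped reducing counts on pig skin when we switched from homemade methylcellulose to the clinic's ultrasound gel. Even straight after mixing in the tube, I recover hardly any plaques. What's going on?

The ultrasound gel is most likely inactivating or binding your phage. These gels usually contain preservatives and a carbomer thickener, and either can reduce recovery. Since the loss happens in the tube, you can troubleshoot without skin.

Add the same amount of phage to ultrasound gel, your methylcellulose and SM buffer. Sample immediately and after an hour, weighing the gels because they pipette badly. Disperse each sample thoroughly at 1:100 in SM, whose salt thins carbomer, and titer a full dilution series. If the plaques come back, the phage was trapped. If they don't, it is inactivated or tightly bound. Also add fresh phage to already diluted gel and plate it straight away, since low counts or a thin lawn there would mean carryover is interfering with the assay.

Whether it is killed or trapped, I'd go back to methylcellulose, as adding more phage is unlikely to overcome such a large loss. If you need an alternative, try about 2% preservative-free hydroxyethylcellulose or hypromellose in SM near pH 7.4. Sterilize and cool the base before folding in the phage, and check the titer after mixing and at 24 hours.

If it has to be a clinical product, screen a few preservative-free, carbomer-free hydrogels the same way. Read the ingredients, because even sterile single-use sachets can contain preservatives.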